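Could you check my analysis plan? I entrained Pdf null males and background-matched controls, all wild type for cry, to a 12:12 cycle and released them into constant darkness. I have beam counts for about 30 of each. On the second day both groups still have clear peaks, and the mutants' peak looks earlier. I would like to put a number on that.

The standard approach is to subtract mean peak times from one lighting condition, which can mislead when flies lacking both CRY and PDF signaling are in constant light, because brightness can reverse the answer. Your flies have CRY and were recorded in darkness, so go ahead. Fit a cosine to each fly's second day, take circular means, and wrap the mutant-minus-control difference d as ((d + 12) mod 24) − 12. Negative means earlier. Bootstrap flies for an interval, and report period too, since a faster rhythm also brings peaks forward.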